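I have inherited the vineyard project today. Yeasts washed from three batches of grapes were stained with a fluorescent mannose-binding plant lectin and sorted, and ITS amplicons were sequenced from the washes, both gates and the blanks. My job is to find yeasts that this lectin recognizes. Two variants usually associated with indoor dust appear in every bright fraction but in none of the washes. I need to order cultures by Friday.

A sorter can concentrate cells that were too rare to register in the starting material. Stray cells from our room could also land in the bright gate because they bind. So doubting where these two came from gives me no answer about binding. I will leave them out of the enrichment ranking, having no measured denominator. Unless blanks or equally sized dim fractions show similar levels, I will order both alongside my top scorers and test whether mannan blocks their staining in pure culture. Whether they live on grapes needs separate evidence.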